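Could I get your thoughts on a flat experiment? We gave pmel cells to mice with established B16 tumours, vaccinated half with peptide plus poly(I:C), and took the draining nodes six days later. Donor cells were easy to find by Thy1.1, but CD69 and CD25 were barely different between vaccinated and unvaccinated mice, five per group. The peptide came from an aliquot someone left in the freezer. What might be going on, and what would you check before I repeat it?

My best bet is that day six was too late for those markers. CD69 peaks within about a day of antigen encounter and CD25 within two or three, so both can be back near baseline after a good response. Check your existing files for donor cell numbers and, if stained, CD44 and PD-1. Clear expansion in vaccinated mice would mean the vaccine worked.

If numbers are also flat, suspect the peptide. Confirm that it is human gp100(25-33), which stimulates pmel cells far better than the mouse version. Culture pmel splenocytes overnight with a titration from 1 nM to 1 µM, alongside fresh peptide and an anti-CD3 control, and stain for CD69. I'd do this before using more mice.

Tumour antigen could also be activating cells in both groups, especially if you sampled tumour-draining nodes. Donor cells would then be CD44-high even without vaccination.

For the repeat, transfer about a million CellTrace Violet-labelled cells and vaccinate the next day with 100 µg fresh peptide and 50 µg poly(I:C), away from the tumour. Take vaccine-draining nodes at 24 hours for CD69 and CD25, and at day three or four for division and counts. Include poly(I:C) alone, since type I interferon raises CD69 without antigen. If expansion remains weak, add agonist anti-CD40.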